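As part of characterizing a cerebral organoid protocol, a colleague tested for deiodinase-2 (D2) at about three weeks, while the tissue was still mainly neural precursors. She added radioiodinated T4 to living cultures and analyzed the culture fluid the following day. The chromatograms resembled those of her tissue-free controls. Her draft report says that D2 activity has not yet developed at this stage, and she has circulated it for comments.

The experiment shows only that no detectable T3 reached the fluid. Organoids this young can give that result while containing active D2. Their cells may hold the hormone on a binding protein such as μ-crystallin, or their deiodinase-3 (D3) may degrade it. Neither explanation is established, but she can bypass both by assaying broken cells.

She should sonicate washed organoids of exactly the same age on ice and measure the protein. A reasonable pilot reaction contains 50–100 µg protein, about 100,000 cpm of freshly purified outer-ring-labeled ¹²⁵I-T4, 1–2 nM T4 and 20 mM dithiothreitol in 200 µL phosphate buffer. It also needs 10 nM unlabeled T3, which competes with the radioactive product for D3. After 1–3 hours at 37°C, she should extract the complete reaction with cold methanol and chromatograph it, treating tissue-free blanks identically.

Labeled T3 and iodide rising about equally above the blanks would overturn her conclusion, provided that 100 nM unlabeled T4 suppresses the conversion and 1 mM propylthiouracil largely spares it. She should describe that rate as capacity, since production in living tissue may differ.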